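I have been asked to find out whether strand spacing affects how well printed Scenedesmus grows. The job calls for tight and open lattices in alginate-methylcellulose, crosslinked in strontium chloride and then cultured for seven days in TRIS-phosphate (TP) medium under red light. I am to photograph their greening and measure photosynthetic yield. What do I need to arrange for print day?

Scenedesmus and strontium together make me check which liquid comes after the bath. When it is an RPMI-based co-culture medium, direct transfer leaves normal-looking prints that never grow and lose detectable photosynthesis within four days. That route needs five minutes in TP first.

My lattices, however, go into TP and remain there all week. They enter their own medium as soon as crosslinking ends and never meet RPMI. A separate soak would only mean replacing TP with more TP.

So I need the ink, the crosslinker, the culture medium and labelled plates. I will print both spacings from one batch of ink so that they start at the same algal density, with replicates of each. Medium volume and distance from the lamp should match across wells, and I will keep the camera and fluorometer settings fixed for readings on days four and seven.

On print day I will crosslink for ten minutes in 70 mM SrCl₂, take off the bath and put the lattices straight into TP.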